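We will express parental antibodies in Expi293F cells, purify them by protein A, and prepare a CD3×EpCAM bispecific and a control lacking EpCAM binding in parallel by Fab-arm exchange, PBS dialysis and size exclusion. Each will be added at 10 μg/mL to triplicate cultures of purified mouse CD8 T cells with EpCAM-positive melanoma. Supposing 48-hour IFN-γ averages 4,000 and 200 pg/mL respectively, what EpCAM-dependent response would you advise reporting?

The obvious reading is that EpCAM binding lets the bispecific cluster CD3 at the tumour cell surface and activate the T cells. It raises IFN-γ from 200 to 4,000 pg/mL, a difference of 3,800 pg/mL, or 20-fold. The control is well suited to this comparison because it accounts for what the CD3 arm and antibody framework do without EpCAM binding.

Endotoxin picked up during purification could undo that reading if it were supplying the stimulus. For that to happen, the bispecific would need to carry substantially more than the control, and the cultures would need to respond to it with abundant IFN-γ.

Neither is likely here. Expi293F is a mammalian host, so endotoxin would come only from incidental contamination of reagents or equipment. Both antibodies pass through the same purification, exchange, dialysis and size exclusion steps in parallel and are used at the same concentration. Any shared contamination is therefore present in the control, where all background stimulation together produces just 200 pg/mL.

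Even uneven contamination would be a poor explanation. Endotoxin elicits IFN-γ mainly by making macrophages and dendritic cells release IL-12 and IL-18, and purifying the CD8 T cells removes most of those accessory cells. CD8 T cells themselves respond weakly to endotoxin, and melanoma cells are not a meaningful source of IFN-γ. By contrast, several nanograms per millilitre is an ordinary result of effective CD3 engagement over 48 hours.

The straightforward interpretation holds. I would report an EpCAM-dependent increase in IFN-γ of about 3,800 pg/mL, or 20-fold over the non-targeting control, at 10 μg/mL after 48 hours, giving both means and the spread of the triplicate cultures.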